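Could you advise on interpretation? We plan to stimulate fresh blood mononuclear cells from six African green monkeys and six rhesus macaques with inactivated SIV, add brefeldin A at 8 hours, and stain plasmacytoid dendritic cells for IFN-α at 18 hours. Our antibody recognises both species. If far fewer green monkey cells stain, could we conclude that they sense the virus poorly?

You are triggering a process and then leaving its opening hours unobserved. Differences present in those hours can be erased before anyone looks. Cell biologists meet this when blocking protein synthesis: some genes are inhibited at first but catch up, probably through stress signalling and lost repressors, so a late sample shows no inhibition.

In your assay, secretion does the erasing. Only cytokine held back by brefeldin A accumulates for staining, so a cell that finishes before hour eight resembles one that never started. You could mistake a short response for poor sensing.

Sooty mangabeys are the warning. Their IFN-α mRNA is strongly induced by 2 hours and fades sooner than that of macaques, so they need the block at about 2 hours. For green monkeys this is only a suspicion. Measure mRNA without brefeldin A at 2, 4, 8 and 18 hours, and compare 10 µg/mL blocks at 2, 4 and 8 hours on one draw. A brief burst should give strong early mRNA and better staining with the earlier blocks. Then use, in both species, a block time that catches the briefer response.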